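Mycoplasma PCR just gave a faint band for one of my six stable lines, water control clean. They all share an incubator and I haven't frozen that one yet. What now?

Treat that line as positive until a retest says otherwise. Move it to a quarantine incubator, handle it last with its own reagents, and don't bank it with your clean stocks. If it's hard to remake, freeze two labelled quarantine vials.

Retest all six using medium from dense cultures, left unchanged for two to three days without antibiotics. Include positive and water controls, and spike a duplicate of each sample to check for inhibition. A faint band at the right size most likely means a light infection, though carryover is possible. Sequencing the band or running MycoAlert helps if it stays ambiguous. Two negatives a week apart would satisfy me.

If it's confirmed, discard the line and remake it from tested parental cells. If that's too costly, treat with Plasmocin at 25 micrograms per mL for two weeks, then retest after two weeks off the drug before banking.

Meanwhile, clean the hood and incubator, discard opened media used with that line, and tell anyone sharing the space. The other five may well be fine, since spread is mostly through handling and shared bottles, but test them again in two to three weeks.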